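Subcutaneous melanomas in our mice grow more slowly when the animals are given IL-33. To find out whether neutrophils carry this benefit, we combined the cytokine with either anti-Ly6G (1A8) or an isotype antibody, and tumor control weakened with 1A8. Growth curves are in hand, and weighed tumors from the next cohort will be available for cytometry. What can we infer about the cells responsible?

A growth curve reflects every population an antibody removes. IL-33 recruits eosinophils, which can express Ly6G in type 2-inflamed lungs. Evidence in tumors is thin, so the inference has to be built from measurements.

Suppose a fraction f of eosinophils carries Ly6G, and 1A8 removes a fraction k of those. From a starting number E, there remain E(1 − fk). Crediting neutrophils outright assumes that fk is zero or that the lost cells do nothing.

First, estimate f in tumors from IL-33-treated mice given no 1A8, setting the threshold with a fluorescence-minus-one control. Naive animals may differ. Since k is unknown, f is not a depletion rate.

Second, notice that a Ly6G-negative gate captures only E(1 − f) in controls, omitting all the vulnerable cells. In treated mice, antibody-masked survivors also appear negative. Both granulocytes must therefore be identified without Ly6G. Use CD11b, Siglec-F, Ly6C and side scatter, and verify morphology on cytospins.

Third, obtain absolute counts per gram of eosinophils, neutrophils and CD4 T cells, and compute

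percent loss = 100 × (1 − treated count / isotype count).

For eosinophils, this is the deciding number. It equals 100fk if all loss is direct, although counts cannot separate that from reduced recruitment by neutrophils.

Fourth, any eosinophil loss must be reproduced alone to learn its effect. Give anti-CCR3, with its own isotype group, and confirm intact neutrophils and an eosinophil loss at least as large.

The conclusions follow. Preserved eosinophils, or tumor control that survives anti-CCR3, support neutrophil involvement. If both antibodies weaken control, their shared eosinophil loss could suffice, and a separate neutrophil role needs testing with 1A8 in eosinophil-deficient hosts. If neither does on repetition, neither cell appears required at the depletion achieved, so examine CD4 T cells and IL-13. Meanwhile, the data implicate only Ly6G-expressing cells, potentially of both kinds.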